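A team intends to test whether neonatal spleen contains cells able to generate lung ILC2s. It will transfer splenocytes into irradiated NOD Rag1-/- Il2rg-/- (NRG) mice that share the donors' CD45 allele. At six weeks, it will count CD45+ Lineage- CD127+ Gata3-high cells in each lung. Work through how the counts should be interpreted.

**1. What is wrong with the customary reading that every gated cell is donor-derived?**

It assumes empty hosts. Some ungrafted Rag2-/- Il2rg-/- mice have a few such lung cells, lacking ST2 and CD25, and NRG mice might too.

**2. Can published controls settle this?**

No, because laboratories get different results. The team should examine its own irradiated, ungrafted NRG lungs alongside wild type.

**3. What if those lungs contain Gata3-high cells without either marker?**

The team should try requiring both markers for mature ILC2s, and genotype sorted cells before crediting the spleen with any count near background.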